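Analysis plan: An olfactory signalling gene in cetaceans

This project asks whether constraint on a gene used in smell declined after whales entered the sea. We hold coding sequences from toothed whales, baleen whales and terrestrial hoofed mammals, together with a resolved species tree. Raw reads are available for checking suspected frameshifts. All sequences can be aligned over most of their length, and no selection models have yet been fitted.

The conventional analysis assigns all cetaceans to one RELAX test set, which imposes a single K in ω(test) = ω(reference)^K, where ω is dN/dS. Sharing the sea does not guarantee sharing a selective regime, so one group could produce significant intensification (K > 1) that conceals relaxation (K < 1) in the other. We will therefore regard that fit as provisional.

Our conclusions will rest on two tests specified now, one for toothed whales and one for baleen whales. Each will include internal branches and use an identical, explicitly labelled terrestrial reference, with the other whales unlabelled. We will apply Holm's correction.

If both estimates lie on the same side of 1, we will present the combined result. Otherwise, we will report them individually and make no statement about cetaceans overall. Nonsignificant tests will count as inconclusive.

Verified disruptions will be mapped and masked before fitting. We will check results against that map and branch-model dN/dS, then repeat the tests without pseudogenes. Relaxation alone will not be described as gene loss.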